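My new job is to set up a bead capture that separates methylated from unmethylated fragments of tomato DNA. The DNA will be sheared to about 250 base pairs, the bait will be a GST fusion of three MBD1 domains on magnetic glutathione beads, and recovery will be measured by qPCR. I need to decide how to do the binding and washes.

The bait has repeated binding sites, and every fragment offers it a long run of negative charge. When several weak contacts are tethered together, they seldom all let go at once, so even the wrong partner can stay attached. Here the wrong partner is unmethylated DNA. If it survives the washes, I will call unmethylated loci methylated.

In polarization assays without competitor DNA, this fusion can lack any useful methylation preference at 150 mM NaCl, probably through such electrostatic binding. It can tell fully methylated from hemimethylated DNA at 400 mM with 1.5 µM protein. Not every lab finds the same, and long fragments on beads are a different format, so for my capture this is only a suspicion.

I will therefore begin with methylated and unmethylated versions of one control fragment, in separate tubes. I'll bind and wash at 150, 300, 400 and 500 mM NaCl, trying several amounts of bait, since more may be needed as salt rises. The tomato samples will get whichever condition gives a high ratio of methylated to unmethylated recovery while retaining most of the methylated control.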